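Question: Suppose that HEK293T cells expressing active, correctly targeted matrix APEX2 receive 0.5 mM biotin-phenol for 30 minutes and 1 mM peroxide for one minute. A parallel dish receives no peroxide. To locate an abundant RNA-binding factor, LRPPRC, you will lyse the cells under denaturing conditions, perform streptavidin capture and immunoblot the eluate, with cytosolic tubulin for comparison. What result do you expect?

Model answer: Nonspecific sticking to beads might be suspected, but the dish without peroxide controls for it. The mention of RNA also raises the question of whether a standard dose is being used outside its original purpose, where it may give poor recovery. When RNA itself must be tagged, 0.5 mM probe is limiting, and 5 mM biotin-aniline recovers more.

That problem requires RNA to be the captured molecule. Here, lysis is denaturing and detection is by antibody, so the signal depends on biotin attached directly to the protein. This is the task for which 0.5 mM biotin-phenol was established.

The experiment should be run as described. LRPPRC, a matrix protein, should give a clear peroxide-dependent band in the eluate, while tubulin should show little or no enrichment.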